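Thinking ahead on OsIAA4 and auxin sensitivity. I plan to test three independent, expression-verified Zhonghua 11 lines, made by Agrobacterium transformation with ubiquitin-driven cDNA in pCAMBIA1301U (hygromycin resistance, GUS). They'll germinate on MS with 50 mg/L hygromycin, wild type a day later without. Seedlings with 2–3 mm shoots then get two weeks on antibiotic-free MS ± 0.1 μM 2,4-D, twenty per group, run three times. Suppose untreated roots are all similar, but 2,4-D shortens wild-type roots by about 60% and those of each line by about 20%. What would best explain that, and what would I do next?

Similar untreated roots mean the lines aren't simply growing differently. On 2,4-D they keep about 80% of their length against 40% for wild type, a large difference specific to the treatment.

Could transformation or the markers cause that? Insertion effects and tissue-culture variation differ between events, so they are very unlikely to give three independent lines the same resistance. The markers are shared, but hygromycin phosphotransferase modifies the antibiotic and GUS cleaves glucuronides, and neither offers a plausible way to inactivate 2,4-D or dampen its signalling. Selection ends before the assay, seedlings are matched by stage, and normal untreated growth argues against lingering stress. None of this is a credible source of a threefold difference in inhibition.

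OsIAA4 itself has a direct route. Aux/IAA proteins repress auxin response factors until auxin triggers their degradation, so an excess should leave more repressor in place at a given dose.

The best explanation is that OsIAA4 overexpression reduces auxin sensitivity, consistent with it acting as a repressor of auxin signalling. Next I'd run a 2,4-D dose response, roughly 0.01–1 μM, to measure the shift, and include IAA or NAA to see whether it extends to other auxins. I'd then measure early auxin-responsive transcripts, such as OsGH3 genes, after a short treatment, expecting weaker induction in the lines, and score gravitropism and lateral root number.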